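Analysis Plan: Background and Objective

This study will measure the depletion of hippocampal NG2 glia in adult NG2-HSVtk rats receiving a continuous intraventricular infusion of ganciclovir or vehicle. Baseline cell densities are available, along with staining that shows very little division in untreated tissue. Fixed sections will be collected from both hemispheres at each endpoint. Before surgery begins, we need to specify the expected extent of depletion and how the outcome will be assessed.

Primary prediction. We predict near-complete ablation after two days at the high dose. We will not moderate this prediction to reflect the low baseline division rate. Although the drug mainly kills dividing cells, surviving NG2 glia proliferate to fill vacancies, so each round of killing probably supplies the next round of targets.

Calculation. Daily exposure in μg will be computed as mg/ml × μl/h × 24. Our main regimen, 10 mg/ml at 1 μl/h, supplies 240 μg. Predicted density will equal vehicle density multiplied by about 0.15 on day one and by under 0.01 on day two. Day-one values are likely to vary greatly between animals.

Timing. The main endpoint will be 48 hours, before reduced oligodendrocyte production becomes important. Collections during the first 24 hours will describe the decline. Any partial-depletion arm will require a pilot combining a lower dose with early sampling, because even 12 μg daily can remove nearly all the cells in a week.

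Counting. Only NG2-positive, Olig2-positive cells will be scored as NG2 glia, to exclude pericytes and stained debris. Hemispheres will be reported separately, with greater loss expected on the cannula side. We will also tally Olig2-positive cells lacking NG2 and treat an increase as possible marker loss.

Controls. BrdU given throughout infusion will test whether survivors enter division. Increased labeling would support recruitment without establishing it for every dead cell. Specificity will be judged from ganciclovir-treated wild types, pericyte coverage and blood-brain barrier leakage.

Secondary outcomes. We will measure cytokines and viable neurons, anticipating inflammation by day one and the loss of roughly three quarters of hippocampal neurons by day two. Slower regimens will not be presumed to spare neurons.

Limits. The supporting evidence is narrow and findings differ between laboratories, so we will check the prediction in our first cohort. We will not extend it to distant regions, systemic treatment, recovery after withdrawal or persistently quiescent cells.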